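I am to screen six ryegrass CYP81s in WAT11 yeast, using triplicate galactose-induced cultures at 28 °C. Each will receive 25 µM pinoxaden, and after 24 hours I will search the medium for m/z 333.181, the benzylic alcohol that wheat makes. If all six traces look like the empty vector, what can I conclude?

I would be judging a reaction by its first product, long after that product could have formed. An intermediate can vanish while turnover continues, especially when a later step runs only one way.

My alcohol can become an aldehyde and then an acid. Yeast reductases can undo the first step, but the second is effectively irreversible. So flat traces would mean only that no detectable alcohol remained, and I might discard active enzymes.

For pinoxaden with CYP81s at 24 hours, the product to expect is in fact the acid, probably through further oxidation by the P450 or the host. I'll extract 347.160 as well as 331.165 and 333.181, look for small peaks above empty-vector background, and confirm them by fragmentation. Tralkoxydim will show whether each enzyme works, though cultures can pass that test and still miss another activity. Any enzyme still negative goes into a microsomal assay before I write "inactive".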